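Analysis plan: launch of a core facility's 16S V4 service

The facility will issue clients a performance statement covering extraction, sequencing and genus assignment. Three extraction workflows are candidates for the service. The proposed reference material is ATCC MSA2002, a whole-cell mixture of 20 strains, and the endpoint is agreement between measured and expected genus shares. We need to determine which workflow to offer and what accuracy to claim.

Materials. Each workflow will process duplicate aliquots of both MSA2002 and the ZymoBiomics whole-cell standard. Acceptance on MSA2002 alone could fail a serviceable workflow. One or more of its lots produce a large V4 *Bacillus* surplus across extractions and pipelines, sometimes exceeding 30% of reads against a target near 6%. Those methods keep Zymo genera within a factor of three.

Calculations. Targets will come from lot certificates weighted by 16S copy number. We will tabulate each genus's fold deviation and its direction, separately for each standard.

Primary rule. Both standards will count unless every workflow shows the same severe distortion of one. That standard will then be reported in full but omitted from the ranking.

Detection. Missing genera will be investigated regardless, particularly *Cutibacterium*, which standard V4 primers amplify poorly.

Claims. The statement will name the standards and lots, and describe the ranking as provisional for client specimens. If only Zymo is scored, it will say that the choice rests on eight bacterial species. We will launch with the workflow having the smallest average fold deviation on the retained material.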